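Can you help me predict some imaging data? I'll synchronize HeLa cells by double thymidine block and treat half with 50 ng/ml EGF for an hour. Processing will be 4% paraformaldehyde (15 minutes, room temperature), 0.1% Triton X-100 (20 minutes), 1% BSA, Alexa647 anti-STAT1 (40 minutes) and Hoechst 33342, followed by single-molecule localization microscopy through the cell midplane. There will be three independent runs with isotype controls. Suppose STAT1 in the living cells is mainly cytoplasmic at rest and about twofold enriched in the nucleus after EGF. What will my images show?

Consider a STAT1 molecule at the end of the hour. It is either diffusing in the cytoplasm or held in the nucleus by import and DNA binding. When formaldehyde arrives, it enters the thin cell within seconds, disables active transport and crosslinks proteins over the following minutes. STAT1 can still move locally, but it is too large to leak quickly through nuclear pores. Erasing a twofold enrichment would require substantial net movement across the envelope in that short window, which is unlikely.

The next hazard is Triton, which could wash out uncrosslinked STAT1 and favour the DNA-bound pool. To create a false nuclear pattern, it would have to remove roughly half or more of the cytoplasmic protein while sparing the nuclear protein. After 15 minutes in 4% paraformaldehyde, most of this large, lysine-rich protein should be tethered, so 0.1% Triton should cause only modest loss. Both groups also receive the same treatment.

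Finally, the antibody must reach the molecule. Triton opens the nucleus, and 40 minutes is ordinarily enough for a monolayer, although dense chromatin may lower labelling somewhat. Repeated dye blinking inflates counts similarly in both compartments, so it largely cancels in their ratio.

The images should therefore reflect the living distribution. Resting cells should show mainly cytoplasmic localizations around a sparser Hoechst-positive nucleus. EGF-treated cells should show roughly twofold nuclear enrichment, with cytoplasmic signal remaining and nucleoli relatively empty. Isotype controls should be sparse. The signal will look punctate because of blinking, so localization density per area is the appropriate comparison.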